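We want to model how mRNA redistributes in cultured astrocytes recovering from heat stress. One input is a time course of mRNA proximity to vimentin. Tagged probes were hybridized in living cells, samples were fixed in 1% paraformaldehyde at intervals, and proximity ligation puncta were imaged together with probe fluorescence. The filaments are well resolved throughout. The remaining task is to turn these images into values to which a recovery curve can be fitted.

Start with what produces a punctum. Suppose a cell contains R labeled RNAs, a fraction f lies near vimentin, and each such contact is detected with probability e. Ignoring background, the count is N ≈ R × f × e. Probe volume V stands in for R, so N/V is roughly proportional to f × e.

The model needs changes in f, but fixation affects e. For vimentin, paraformaldehyde can give less signal than methanol and acetone, even when prepared in BRB80. A small e pushes the curve toward background and makes its fit uncertain. Ordinary staining cannot reveal this, because it requires no ligation between neighboring labels.

The usual reason for paraformaldehyde is to preserve R. Here, hybridization precedes fixation, and methanol need not reduce probe signal. We should therefore choose the fixative for the protein, judging it by N/V while watching V. The procedure follows.

1. Allow 15 minutes of recovery in growth medium after delivery.
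2. Fix in methanol for 10 minutes, then acetone for 2, customarily undiluted at −20 °C, and wash three times in PBS. Prepare paraformaldehyde samples in parallel.
3. Titrate antibodies, starting two- to twentyfold below immunofluorescence concentrations.
4. Measure N/V and the percentage of V overlapping ligation signal in whole-cell stacks, using about 30 cells per fixative, and repeat.
5. Establish background for both fixatives. Untagged probes should give at most about 0.2% overlap, and 6 mM acrylamide for 4 hours should nearly erase the signal.
6. Select the fixative with the highest specific signal that preserves V and the filaments. Collect the whole time course that way, and fit N/V relative to unstressed cells.

Because e remains unknown, the curve is relative. The size of the fixation effect must also be measured locally, since the evidence is limited to one antibody and cell line and does not separate fixation from permeabilization.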